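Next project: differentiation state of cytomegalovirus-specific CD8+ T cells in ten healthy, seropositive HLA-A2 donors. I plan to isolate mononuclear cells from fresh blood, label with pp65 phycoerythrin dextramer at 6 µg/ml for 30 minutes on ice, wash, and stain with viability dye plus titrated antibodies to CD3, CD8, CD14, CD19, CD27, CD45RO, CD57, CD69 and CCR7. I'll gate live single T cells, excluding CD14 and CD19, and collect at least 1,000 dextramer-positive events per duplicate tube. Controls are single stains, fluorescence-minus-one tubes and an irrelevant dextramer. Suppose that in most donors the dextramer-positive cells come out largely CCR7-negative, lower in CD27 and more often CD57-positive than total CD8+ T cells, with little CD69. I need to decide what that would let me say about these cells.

Let's imagine that the phenotype proved wrong despite clean controls, and ask which step could have done it. One candidate is the bound dextramer shielding markers from the antibodies added afterwards. An irrelevant dextramer barely binds, so it would not reveal this. But we would need extensive masking of both CCR7 and CD27, which are separate from the T-cell receptor, while CD57 stayed accessible. Interference is most plausible for CD3 and CD8, and these cells still stain well enough to enter our gate. Masking also would not create extra CD57-positive cells, so it is an unlikely explanation.

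We might also wonder whether receptor cross-linking changes the cells during labelling. Thirty minutes on ice allows very little trafficking or new protein synthesis, and certainly no conversion to a CD57-positive state. Cold staining can weaken the CCR7 signal, but that would affect the comparison cells too. A distinct CCR7-positive, CD27-positive, CD45RO-negative naive population in the same tube would show that the stain worked.

So we can take the pattern at face value. In most of these donors, circulating CD8+ T cells recognising this HLA-A2 pp65 epitope are predominantly effector-memory-type cells, enriched for late differentiation relative to total CD8+ T cells, with little sign of recent activation. CD45RO will separate conventional effector memory cells from the CD45RO-negative, probably CD45RA-re-expressing subset. That fits long-term cytomegalovirus carriage, although these markers alone do not establish exhaustion, senescence or killing capacity.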